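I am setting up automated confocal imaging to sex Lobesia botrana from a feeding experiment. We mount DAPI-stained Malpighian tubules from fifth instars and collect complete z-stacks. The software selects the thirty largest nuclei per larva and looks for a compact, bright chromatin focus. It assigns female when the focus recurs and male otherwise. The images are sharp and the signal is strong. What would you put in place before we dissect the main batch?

The W chromatin body in female Lobesia botrana changes with ploidy: it is clear in third instars but tiny or absent in large fifth-instar nuclei. That is a property of the nucleus, so sharp fluorescence images cannot make a negative proof of a male, and your software selects the least dependable nuclei.

Record testes or ovaries at every dissection and let that decide the sex. Change the software's negative output to "undetermined". For sexing by images alone, use third instars, first confirming that independently sexed females of that age reliably score positive.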